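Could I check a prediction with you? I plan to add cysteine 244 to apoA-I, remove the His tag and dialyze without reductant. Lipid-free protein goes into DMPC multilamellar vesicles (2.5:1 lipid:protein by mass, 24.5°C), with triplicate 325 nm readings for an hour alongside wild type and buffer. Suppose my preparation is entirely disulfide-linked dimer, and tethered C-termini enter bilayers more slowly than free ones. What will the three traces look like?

Mature apoA-I ends at residue 243, so your cysteine is an extension and replaces nothing. That matters because the C-terminal helix, roughly residues 220 to 241, initiates lipid binding, and I did wonder whether the new residue could slow clearance by itself and pass for a tethering effect. To do that, it would have to disrupt the helix or weaken its hydrophobic face. One small, uncharged residue beyond the helix's end should do neither, and with the tag removed there is little else to distinguish the sequence from wild type. I would expect the dimer's behaviour to come from the linkage.

At 24.5°C, DMPC is at its phase transition, where packing defects let apoA-I enter readily and convert large, strongly scattering vesicles into small discs. All three traces should start at about the same absorbance. Buffer will stay high and nearly flat, perhaps drifting down slightly as vesicles settle. Wild type will fall steeply and then level off, with a half-time of roughly several minutes to a few tens of minutes, depending on concentration and temperature control.

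On your assumption of slower entry, the dimer will lie between them, with a shallower initial slope and a longer half-time. Equal protein mass supplies the same number of apoA-I chains, so it may eventually approach the wild-type plateau. Whether it gets there within the hour depends on how much the tether slows it.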